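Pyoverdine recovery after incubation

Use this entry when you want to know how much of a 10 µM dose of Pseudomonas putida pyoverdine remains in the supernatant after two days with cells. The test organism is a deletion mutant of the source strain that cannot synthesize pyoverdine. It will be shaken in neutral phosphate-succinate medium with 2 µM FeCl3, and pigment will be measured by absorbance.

The usual medium contains FeCl3, whose flaw in self-induction tests is that it makes producing P. putida synthesize pyoverdine, concealing stimulation that fresh FeSO4 reveals. This mutant has no synthesis to induce, so proceed normally.

1. Prepare inoculated and sterile triplicates with 10 µM pyoverdine and 2 µM FeCl3, so that only the cells differ.
2. Shake them together for two days to match their exposure.
3. Centrifuge at 13,000 g for 5 minutes, because cells scatter light.
4. Read supernatant A400 and report recovery as the inoculated value divided by the sterile value.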